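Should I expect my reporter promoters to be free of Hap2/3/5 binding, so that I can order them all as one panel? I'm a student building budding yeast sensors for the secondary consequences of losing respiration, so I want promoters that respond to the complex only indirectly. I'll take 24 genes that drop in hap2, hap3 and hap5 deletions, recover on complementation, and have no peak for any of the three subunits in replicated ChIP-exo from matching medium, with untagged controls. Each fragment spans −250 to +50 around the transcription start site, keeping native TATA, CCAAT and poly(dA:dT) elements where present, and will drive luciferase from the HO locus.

Among the elements being preserved is CCAAT, the very sequence that Hap2/3/5 recognizes. A gene that needs all three subunits and has that motif near its start site is a plausible direct target. Deletion and complementation establish dependence, but direct and indirect targets would both pass those tests, so the distinction rests entirely on the missing ChIP-exo peaks.

How much can that absence support? Replication, three subunits and matching medium make a chance miss or a condition mismatch less likely. Untagged controls, however, guard against false peaks rather than missed ones, and weak or poorly crosslinked binding could still escape detection.

Even if every negative is correct, does it transfer to the reporter? The measurement was made at the native locus. Moving 300 bp to HO replaces the flanking DNA and can shift nucleosomes, potentially exposing a CCAAT box that was previously covered. Retained poly(dA:dT) tracts favour open DNA without guaranteeing the original arrangement. Using one integration site makes the constructs comparable, but does not preserve their native occupancy.

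This is a risk rather than a certainty, since a five-base motif often occurs by chance and many copies go unbound. Still, it would be hard to notice afterwards, because a directly bound reporter would dim in a hap deletion just as your intended sensors would.

Should you mutate the boxes? That could disturb overlapping elements and would require paired constructs to interpret. Since you need useful sensors rather than these particular 24 genes, choosing by sequence is cheaper.

I would not assume the whole panel is free of binding. Before ordering, search every fragment and its cloning junctions for CCAAT and its reverse complement, ATTGG. Keep those without a match, for which direct binding is unlikely. Redesign any junction that creates one, and drop promoters that contain one or replace them with motif-free candidates meeting your other criteria. Then order that set as one panel.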